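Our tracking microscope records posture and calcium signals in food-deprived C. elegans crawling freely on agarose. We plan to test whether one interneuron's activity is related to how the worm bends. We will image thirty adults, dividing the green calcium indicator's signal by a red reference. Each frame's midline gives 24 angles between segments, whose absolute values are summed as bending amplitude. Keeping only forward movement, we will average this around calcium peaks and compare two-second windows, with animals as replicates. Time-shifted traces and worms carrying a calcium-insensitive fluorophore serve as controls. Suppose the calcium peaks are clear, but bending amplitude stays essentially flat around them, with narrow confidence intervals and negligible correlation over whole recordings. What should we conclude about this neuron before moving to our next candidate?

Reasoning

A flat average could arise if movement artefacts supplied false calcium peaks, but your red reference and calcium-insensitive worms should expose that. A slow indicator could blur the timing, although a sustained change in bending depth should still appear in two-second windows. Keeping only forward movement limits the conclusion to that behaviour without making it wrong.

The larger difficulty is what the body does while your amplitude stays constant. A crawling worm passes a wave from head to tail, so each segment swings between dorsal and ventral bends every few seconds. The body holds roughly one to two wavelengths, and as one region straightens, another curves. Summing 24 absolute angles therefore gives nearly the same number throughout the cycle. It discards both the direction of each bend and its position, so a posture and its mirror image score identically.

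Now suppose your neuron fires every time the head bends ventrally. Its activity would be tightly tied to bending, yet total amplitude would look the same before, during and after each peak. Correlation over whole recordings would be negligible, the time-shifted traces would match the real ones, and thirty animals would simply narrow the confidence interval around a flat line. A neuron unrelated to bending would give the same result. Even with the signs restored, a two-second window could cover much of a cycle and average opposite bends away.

But what if the neuron relates to the kind of bending, with no preferred side or phase? A freely advancing worm steers as well as undulates, and your sum pools the two. More of one and less of the other could leave both the total and the signed averages unchanged.

Whether worms actually make that trade is something geometry cannot tell us. It took experiments to suggest, on evidence that is still limited, that turning usually weakens as undulation strengthens, and vice versa. For your neuron, such cancellation remains only a suspicion.

Do not call this neuron unrelated to bending yet. Split each recorded posture into undulation, rebuilt from the first two principal components of the pooled angles, and turning, the residual. Average each part's summed absolute angles around calcium peaks during forward movement, using your existing controls. Opposite shifts would reveal what the total concealed. Look over frames with large residuals for tracking errors, and test signed head angles at subsecond lags. I am sure the total cannot settle your question, but cannot predict what separating it will show.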